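A particle count is meant to tell you how much antiviral material you have. Some defective influenza particles suppress normal virus through a shortened genome segment. Yet batches with matching counts can differ greatly in potency, probably because particles missing that segment get counted too.

Protein designers meet something similar. A small helical protein carrying a grafted binding motif can be folded and heat-stable, and barely bind. Possibly its helices sit in the wrong arrangement, which a melting curve wouldn't reveal. In both fields, a sample passes the easy test and fails at its job.

Now try a prediction.

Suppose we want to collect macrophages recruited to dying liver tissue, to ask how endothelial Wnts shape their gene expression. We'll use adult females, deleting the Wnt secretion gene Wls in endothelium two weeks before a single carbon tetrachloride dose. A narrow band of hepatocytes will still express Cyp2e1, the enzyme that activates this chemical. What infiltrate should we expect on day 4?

You may be thinking of a small one, to match the band. But that forecasts an outcome from one prerequisite, and whatever else is required can still fail. The stain is our particle count or melting curve, and killing cells is the job. So the forecast will run high.

How high is something no analogy can tell you. On limited evidence, expect no detectable injury and no infiltrate around the central veins, despite the staining. Perhaps too little chemical gets activated. You'd be comparing resident macrophages with recruited ones and blaming Wnt for the difference.

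Don't extend that to every mutant with disturbed liver zones. Some are partly protected and some not at all, so measure each. For this experiment, give the chemical first, then induce deletion through Cdh5-CreERT2 with three daily tamoxifen doses, treating Cre-only controls alike. Before sorting any cells, confirm comparable serum ALT and AST rises on day 2, and check sections for damage and F4/80-positive macrophage infiltrates.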